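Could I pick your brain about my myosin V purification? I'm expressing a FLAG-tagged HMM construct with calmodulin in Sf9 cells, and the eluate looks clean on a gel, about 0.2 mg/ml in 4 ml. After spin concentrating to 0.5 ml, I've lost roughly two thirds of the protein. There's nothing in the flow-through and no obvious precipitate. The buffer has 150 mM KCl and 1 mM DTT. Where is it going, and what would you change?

It's most likely stuck to the concentrator. Losing about 0.5 mg is a lot for simple adsorption, so I suspect a film of aggregate on the membrane, where the local concentration gets very high.

First, rinse the used membrane with 100 to 200 µl of buffer containing 500 mM KCl for ten minutes, then with SDS sample buffer. Run both beside equivalent fractions of eluate and concentrate. Heavy chain in the salt rinse is potentially recoverable, while material needing SDS was tightly bound or denatured. The gel also checks your numbers, since FLAG peptide inflates the eluate's A280.

For the next prep, in order of preference:

1. Skip concentrating. Collect 0.3 to 0.5 ml elution fractions and keep the peak. Even 0.2 mg/ml is ample for motility assays.

2. If you need more, bind it to about 0.2 ml of Q resin at 100 mM KCl, step off with 500 mM and dialyse.

3. If you must spin, use a small regenerated cellulose unit pretreated with Tween 20 and rinsed well. Mix gently every few minutes and stop near 1 ml.

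Whichever you choose, add 1 to 2 µM free calmodulin, since exposed IQ motifs encourage aggregation. As a fallback, dialysis against buffer with 50% glycerol gently concentrates it two to threefold.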